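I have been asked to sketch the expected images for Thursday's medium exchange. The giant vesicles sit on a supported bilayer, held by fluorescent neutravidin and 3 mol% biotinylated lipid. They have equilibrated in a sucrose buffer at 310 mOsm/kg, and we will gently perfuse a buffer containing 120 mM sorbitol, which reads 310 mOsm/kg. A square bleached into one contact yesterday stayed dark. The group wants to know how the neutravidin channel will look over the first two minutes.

My first thought is that the contacts will stay as they are. Before drawing that, I should ask whether anything will pull on the bonds, since the bleached square only tells me that thermal motion cannot rearrange them.

The case to worry about is a sizeable rise in outside osmolality. Water then leaves the vesicle and collects in blisters within the contact. These stretch the bonds and drive them sideways, leaving dark holes even in a layer that never recovers from bleaching.

Here, though, both buffers read 310 mOsm/kg. The sorbitol is part of that total, and neither it nor sucrose crosses the membrane appreciably in two minutes. The osmotic pressure jump is essentially zero, so nothing drives water into the gap and the bonds take no new load.

I will therefore draw an evenly bright patch with the same area and intensity before and after the exchange. Any bleached square should keep its shape. On Thursday I will subtract background, correct for fading with an unperfused chamber and compare mean intensities as usual.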